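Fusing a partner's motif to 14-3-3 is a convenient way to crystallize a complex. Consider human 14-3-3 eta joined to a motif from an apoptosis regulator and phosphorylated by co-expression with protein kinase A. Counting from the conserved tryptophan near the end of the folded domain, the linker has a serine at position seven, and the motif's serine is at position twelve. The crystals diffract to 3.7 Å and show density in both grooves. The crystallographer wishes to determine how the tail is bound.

It is tempting to copy a known complex and assign the phosphate to position twelve. However, the kinase may also modify position seven, which precedes the motif's arginines and resembles a normal site when read backwards. That segment can bind in reverse with its phosphate in the usual pocket. Side chains reveal little at this resolution, so the assignment rests chiefly on the connection to the folded domain.

1. Inventory the tail's serines and threonines, including those in the linker, and look two or three positions to each side for arginines.

2. Examine maps made before peptide building. A lone peak may be sulfate from the mother liquor.

3. Locate the conserved tryptophan in every neighboring subunit, including symmetry copies, because tails frequently bind another dimer.

4. Measure the alpha carbon distance from each tryptophan to the bound residue. Over n positions, a chain spans at most about 3.5 × n Å, giving roughly 25 Å for position seven and 42 Å for position twelve. Ten positions suffice for normal binding. Long distances eliminate early sites, but short ones do not eliminate a looping tether.

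5. Follow the connecting density, count its residues and record which end of the groove it enters. This is the most informative step. An unbroken path holding only seven residues points to the linker serine.

6. Fit each feasible site in both directions under identical refinement conditions. Judge omit density, connectivity, geometry and large side chains for each groove independently, since occupants can differ.

7. Count and locate phosphates by mass spectrometry, which establishes modification but not binding. For a stronger test, change the linker serine to alanine or glycine and see whether the density changes. Keep serine and threonine out of new linkers.

When no candidate prevails, deposit only the supported backbone and phosphate and declare the ambiguity. Reversed binding rests on limited low-resolution evidence, and its frequency is unknown, so a strong consensus motif is still a reasonable initial hypothesis. The concern largely disappears with a synthetic peptide phosphorylated at one defined site or a map that resolves the sequence.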